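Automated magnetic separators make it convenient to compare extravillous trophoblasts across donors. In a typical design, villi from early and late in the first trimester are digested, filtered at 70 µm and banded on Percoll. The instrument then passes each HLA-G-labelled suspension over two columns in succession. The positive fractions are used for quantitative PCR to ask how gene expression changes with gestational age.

Positive fractions are usually lysed directly, but this also extracts RNA from syncytiotrophoblast fragments. These stain weakly for HLA-G, can pass filtration and Percoll, and may be retained by both columns. Unequal carryover can then resemble an effect of age. Its extent is poorly documented, so view every fraction microscopically with a nuclear stain. Fragments are about 25–80 µm across and contain many nuclei, while extravillous trophoblasts are smaller and contain one. Spread the suspension thinly, remove the large bodies by micropipette, and recount before lysis.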